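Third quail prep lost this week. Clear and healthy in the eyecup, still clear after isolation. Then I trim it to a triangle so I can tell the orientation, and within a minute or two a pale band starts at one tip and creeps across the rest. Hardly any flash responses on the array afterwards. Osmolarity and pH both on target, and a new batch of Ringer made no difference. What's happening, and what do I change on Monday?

That's almost certainly spreading depression, most likely set off by the corners of your triangle. Injury at the tip releases potassium and glutamate, starting a wave of depolarisation that turns the tissue pale as it travels a few millimetres a minute. Bird retina is very susceptible, even in perfectly good Ringer. In chick, corners tend to start waves even in raised magnesium, and quail is probably the same.

On Monday, drop the triangle and make a smooth, rounded piece with no notches or slits. Cut a slab while the retina is still supported in the eyecup, then isolate it and round off every corner before transfer. Use an area that has never folded, even if that leaves only 2 to 3 mm. Keep track of orientation with a sketch and an asymmetric filter paper carrier. Make each cut with one downward press of a fresh blade, since scissors crush and dragging stretches.

Dissect in cool, oxygenated Ringer with magnesium raised to about 10 mM, giving it five minutes to soak in before cutting. Mount in the same solution, then perfuse with normal Ringer and warm gradually, allowing about 30 minutes before flashes because magnesium suppresses transmission.

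Watch each piece for three minutes after cutting and again after mounting. Rounding alone may not be enough, so check any wave's origin for a leftover corner, fold or forceps mark. Otherwise, a wave that starts on the array usually means too much pressure from the anchor or too little flow, so lighten it and aim for 4 to 6 mL/min. If waves persist, record in 2 to 3 mM magnesium, accepting somewhat weaker responses.

Cut spares and keep them in a separate dish. A piece that clears after one wave may recover within half an hour, but discard any that stay milky.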